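To find how much dipicolinic acid bacterial spores hold, people boil them and read the liquid's ultraviolet absorbance against buffer. Some mutants have almost none, yet read high because an unknown substance absorbs there as well. I mention it because any reading can mislead when the sample holds a contributor that the blank lacks.

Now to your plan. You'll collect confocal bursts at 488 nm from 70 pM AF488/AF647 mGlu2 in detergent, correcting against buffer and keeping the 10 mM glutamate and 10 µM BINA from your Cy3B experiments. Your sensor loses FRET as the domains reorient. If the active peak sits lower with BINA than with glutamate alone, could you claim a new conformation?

Your sample also contains something plentiful that your blank omits, so any light from it will be booked to the receptor. For the spores' unknown absorber, read BINA. It behaves under green excitation but adds background at 488 nm, probably by fluorescing, although the evidence is slim. Uncorrected photons in the donor channel would lower your peak with no new conformation at all.

A better blank is only part of your remedy, because bursts drowned in noise stay lost. Please go down to 1 µM BINA, which with saturating glutamate should leave them visible and still drive full reorientation. Check that against 10 µM on your Cy3B reorientation sensor. Then measure a protein-free blank for each ligand condition and, in each channel, subtract its rate multiplied by the burst duration before comparing peaks.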